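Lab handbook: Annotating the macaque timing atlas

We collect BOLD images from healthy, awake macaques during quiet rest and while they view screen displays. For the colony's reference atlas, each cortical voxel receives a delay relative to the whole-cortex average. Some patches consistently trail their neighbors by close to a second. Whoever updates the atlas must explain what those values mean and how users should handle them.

1. Provisionally label late patches as having slower hemodynamic responses, because response timing probably varies more than blood arrival does.
2. Verify this locally, as the supporting evidence is human and inconsistent. Present a full-field checkerboard, compute delays against the activated area's average, and correlate them with resting delays. A match means near-simultaneous input can generate the pattern.
3. Tell users to compensate for each voxel's delay before interpreting neural order. Subtracting the brain-wide fluctuation is insufficient, because each network's activity passes through those same slow or fast vessels.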